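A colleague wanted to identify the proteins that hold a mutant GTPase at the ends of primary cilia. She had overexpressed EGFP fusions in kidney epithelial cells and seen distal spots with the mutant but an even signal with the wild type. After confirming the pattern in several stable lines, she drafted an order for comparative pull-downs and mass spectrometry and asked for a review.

The customary move is to accept the wild-type fusion as the tag control and start hunting for partners. That assumes EGFP behaves identically on both proteins. EGFP dimerizes weakly, so a mutant that becomes locally crowded could be held there by its label. Additional lines would repeat the effect, and the screen would be seeking an anchor that might not exist.

The review recommended postponing the order. She should first put monomeric mScarlet on both GTPases, preserving the promoter, linker and tag position, and verify that the new wild type is active. She should then image the four constructs at comparable levels and divide mean tip intensity by mean shaft intensity, subtracting background from each.

The screen is justified if the mutant's excess survives the change of label and exceeds line-to-line variation. If its ratio drops to about one, the spots should be treated as a likely artifact. Since mScarlet could also be at fault, EGFP carrying the monomerizing A206K substitution can arbitrate. Self-association is only a proposed explanation for such spots, and that construct would test it too.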